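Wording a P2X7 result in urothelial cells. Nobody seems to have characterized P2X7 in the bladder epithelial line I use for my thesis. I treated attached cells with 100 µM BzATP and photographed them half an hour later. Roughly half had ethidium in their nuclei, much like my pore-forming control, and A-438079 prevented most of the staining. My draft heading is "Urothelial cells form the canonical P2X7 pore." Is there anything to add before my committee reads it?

Add a TO-PRO-3 time course before using that heading. Your antagonist links the staining to P2X7, but says nothing about how large a molecule can enter. A cell can take up ethidium while shutting out bigger dyes, and a slow population can catch up with the control before you take the photograph.

Run ethidium and TO-PRO-3 in separate wells of both lines, each with vehicle, BzATP, and BzATP plus A-438079. Capture frames every few seconds throughout your half hour, holding pH steady at 37°C. Set a cutoff for each dye at three standard deviations above its vehicle mean, and ignore cells that are lifting off, since they can stain regardless. Report how many cells cross the cutoff and when.

Keep the heading if both dyes enter and the antagonist inhibits both. If TO-PRO-3 enters only your control, write "ethidium permeability without detectable large-pore formation under the conditions tested," and see whether more agonist or more time reveals slow uptake. If it enters neither line, the assay needs troubleshooting before you conclude anything.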